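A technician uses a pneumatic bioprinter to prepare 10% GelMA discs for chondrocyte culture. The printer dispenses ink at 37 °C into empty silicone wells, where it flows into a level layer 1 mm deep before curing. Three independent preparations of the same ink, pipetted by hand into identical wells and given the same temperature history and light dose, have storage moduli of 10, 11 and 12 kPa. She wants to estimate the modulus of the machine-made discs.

**1. What would a hasty estimate of about 0.6 kPa get wrong?**

It would apply a correction for a process that did not take place. Dividing a cast modulus by 15–20 is a rough planning rule for GelMA printed into a gelatin microparticle bath. In that setting, particles probably mix into the ink and later melt away, leaving a porous gel even at full infill. Here the wells are empty, so there are no particles to trap and no bath liquid to dilute the ink. The warm solution forms a continuous layer before it cures. These discs are castings that happen to have been filled by a machine.

**2. What value should she use, and how is it calculated?**

She should use the hand-pipetted results directly. First, she confirms that the formulation, depth, temperature history and light dose match, as they do here. Next, she takes the mean, which is (10 + 11 + 12)/3 = 11 kPa. She then finds the sample standard deviation by summing the squared deviations to get 2, dividing by one less than the number of preparations, and taking the square root. This gives 1 kPa. Her estimate is therefore 11 kPa with a standard deviation of 1 kPa, labelled as the bulk storage modulus of matched castings. No allowance for porosity is needed.

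**3. How could she confirm the estimate?**

She can fill wells by both routes from each of three fresh preparations, then cure and soak them alike. She should punch 8 mm samples and test them between sandpaper-faced parallel plates under the same conditions, such as 37 °C, 1% strain and 0.1 rad/s. She should expect agreement within normal preparation scatter. If a gap appears, the first things to check are bubbles, dispensed volume and position under the lamp.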